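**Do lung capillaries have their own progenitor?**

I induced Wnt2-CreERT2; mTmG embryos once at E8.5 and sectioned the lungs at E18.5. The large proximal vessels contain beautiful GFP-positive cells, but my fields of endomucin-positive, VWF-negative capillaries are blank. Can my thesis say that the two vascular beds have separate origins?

**Best answer:** No. Those progenitors do make capillary endothelium, and mTmG can miss it. Brightness makes a recombined cell visible but says nothing about how many cells recombined. With this driver and pulse, expect the dimmer R26R-EYFP to label upwards of ten times more cells, although both sit at Rosa26.

Cross your driver to EYFP/mTmG mice, stain thick sections from the littermates with anti-GFP, and compare labeled capillary cells as a share of all labeled cells. Meanwhile, write that capillary labeling was undetected and that limited recombination prevents excluding a contribution.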